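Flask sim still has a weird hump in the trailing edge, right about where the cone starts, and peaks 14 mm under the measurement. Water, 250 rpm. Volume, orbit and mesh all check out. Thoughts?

I'd suspect a kink where the rounded heel meets the cone, as you get by putting a cone on a quarter torus. It shifts the wall by under a millimetre, but can produce both that hump and a crest this low, probably by disturbing the liquid crossing it.

Check the maximum inner radius R, heel radius r and cone angle α from vertical against a real flask. Make the join tangent by continuing the arc through 90° + α, to height r(1 + sin α) and radius R − r(1 − cos α), then rerun. Fill heights for known volumes check the dimensions but won't reveal the kink.

If the join is smooth, see whether the hump changes between revolutions. If so, it's probably start-up slosh, so ramp up gently and run longer. If it's steady, replace a default 90° contact angle with about 20°, though finer tuning won't help much.

If the hump goes but more than about 3 mm of gap stays, check whether the measurement includes the wall film, and compare bulk liquid edges using video.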